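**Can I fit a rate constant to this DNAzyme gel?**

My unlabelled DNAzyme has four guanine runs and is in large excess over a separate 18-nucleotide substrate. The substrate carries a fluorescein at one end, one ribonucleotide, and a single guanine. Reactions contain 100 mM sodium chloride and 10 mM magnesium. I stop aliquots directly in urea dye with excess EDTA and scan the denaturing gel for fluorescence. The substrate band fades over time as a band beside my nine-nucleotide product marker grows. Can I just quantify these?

Yes, go ahead. Stopping a salty reaction directly in urea dye can mislead when the strand you detect is guanine-rich, because it may fold and run like a cleavage product while still intact. Your scanner sees only the substrate, which has one guanine and cannot form that kind of structure. The guanine runs are on the unlabelled enzyme, so its position on the gel does not enter your measurement. You don't need to add a precipitation, and the excess EDTA already stops the reaction.

Use an unsaturated scan and subtract local background from both bands. For each lane, calculate the fraction cleaved as F = P/(P + S), where P is the product signal and S is the remaining substrate signal. Fit F(t) = F0 + A(1 − exp(−kt)), where F0 is the starting fraction, A is the amplitude, and k is the observed single-turnover rate constant.

Include early points and enough late ones to define the plateau. Run the normal control without enzyme, repeat the time course independently, and report k with its uncertainty and your reaction conditions.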